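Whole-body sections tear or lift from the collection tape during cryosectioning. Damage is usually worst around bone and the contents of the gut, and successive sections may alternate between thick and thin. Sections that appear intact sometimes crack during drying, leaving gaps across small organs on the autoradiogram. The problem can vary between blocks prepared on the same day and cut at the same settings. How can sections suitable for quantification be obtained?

Alternating thickness most strongly suggests movement of the block or knife. Work through these in order:

1. Tighten the knife and stage, and check that the block is firmly frozen to its carrier. Remount it if a good block cuts normally.
2. Equilibrate blocks overnight at about −20 °C, since colder blocks shatter. Embed in bubble-free 2 to 3% carboxymethylcellulose.
3. If tearing persists at bone, fit a sharp tungsten carbide knife and cut slowly at 30 to 40 µm.
4. For lifting, clear frost, press chilled tape down firmly and guide it without pulling.
5. Freeze-dry framed sections in the cryostat for about 48 hours, then warm them in a desiccator.

Quantify only intact, uniform regions. For persistently damaged organs, punch samples from the block for scintillation counting.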